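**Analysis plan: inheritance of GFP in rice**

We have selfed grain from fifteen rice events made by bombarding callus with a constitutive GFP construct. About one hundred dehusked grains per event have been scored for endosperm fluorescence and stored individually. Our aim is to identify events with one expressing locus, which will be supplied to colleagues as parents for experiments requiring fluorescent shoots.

The natural first move is to accept every event whose endosperm counts fit 3:1. We will also require agreement with seedlings, because an insert active in endosperm can be silent in the embryo despite a constitutive promoter. Bombarded wheat loses around one expected expressing seedling in ten, with some events losing all, and a 3:1 fit does not exclude a mismatch. That rate may not transfer to rice.

**Paired scoring.** Our primary analysis will use germinated embryo halves from both bright and dark grains. For each event, we will report the proportion of bright endosperms giving bright shoots, and note any reverse mismatches. If all n bright endosperms agree, the 95% upper limit on failure will be about 3/n.

**Segregation.** Each tissue will be tested separately against 1:1, 3:1 and 15:1, with rejection at chi-square above 3.84. Possibly none will fit. A fit counts expressing loci, each of which may contain several copies.

**Release.** We will choose several events on shoot expression and confirm it in their progeny.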